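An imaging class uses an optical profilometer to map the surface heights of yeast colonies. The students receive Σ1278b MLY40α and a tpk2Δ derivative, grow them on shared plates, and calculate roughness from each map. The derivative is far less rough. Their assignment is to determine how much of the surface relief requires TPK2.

Remake the deletion in MLY41a, with RIM15 confirmed intact by sequencing, and scan that pair.

Question 1: Why does the original pair mislead?
Answer: MLY40α harbors the RIM15 nonsense mutation 1216G>T. It costs the control little relief but sharply amplifies the normally slight flattening from tpk2Δ or mga1Δ.

Question 2: How could you check this explanation?
Answer: Restore RIM15 in the original derivative. Much of its relief should return.

Question 3: Could MLY41a be the control for that restored strain?
Answer: No. Use repaired MLY40α, because MATα itself modestly lowers complexity in this lineage.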